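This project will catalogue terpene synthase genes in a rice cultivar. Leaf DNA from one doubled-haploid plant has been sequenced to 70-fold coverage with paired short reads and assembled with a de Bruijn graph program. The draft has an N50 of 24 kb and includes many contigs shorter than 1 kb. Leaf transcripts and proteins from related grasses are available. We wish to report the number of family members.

A hasty count would mistake alleles for extra genes if this were a shattered assembly of a diploid with about 1% heterozygosity or more. Such drafts call for comparing mapped depth and SNP density with k-mer expectations. Our plant is a doubled haploid, so its chromosome pairs are essentially identical and offer no divergent alleles to split.

We will therefore annotate the existing draft in the standard way. We will mask repeats, predict genes using transcript and protein evidence, identify family members by their domains, and report complete and partial models separately.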